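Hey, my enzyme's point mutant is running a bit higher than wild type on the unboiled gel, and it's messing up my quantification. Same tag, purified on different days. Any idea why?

Most likely the mutation changes the protein's shape or how much SDS it binds. Unboiled proteins can stay partly folded, so a slightly looser mutant can run higher at the same mass. A charge change can also do it, especially on a native gel. The other main candidate is a difference between preps, such as salt, oxidation, bound cofactor or clipping of the wild type.

Put both into the same buffer and run 1 to 2 µg of each, plus a mixed lane, both unboiled and boiled for five minutes with fresh 50 mM DTT. If the shift vanishes in the unboiled lanes, it was the buffer. If it vanishes only in the boiled ones, it's conformation or a disulfide, and DTT without heat will usually separate those. If the boiled mixture still gives a doublet, intact mass will distinguish clipping or modification from a harmless mobility effect of the substitution.

For total protein, quantify the boiled lanes. For oligomer ratios, box each band where it actually runs, subtract local background and divide by the total in that lane. Keep the time and temperature in sample buffer identical, since unboiled samples can keep unfolding while they wait.

If the shift persists in preps made side by side, check activity and melting temperature before treating the two bands as equivalent, because the mutant's may be a different structural state.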